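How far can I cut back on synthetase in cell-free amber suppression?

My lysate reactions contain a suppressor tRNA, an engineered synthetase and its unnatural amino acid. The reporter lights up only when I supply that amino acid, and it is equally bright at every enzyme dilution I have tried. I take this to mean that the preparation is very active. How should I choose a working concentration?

Try zero first, keeping the amino acid and tRNA unchanged. Your enzyme earns credit only if adding it reproducibly raises fluorescence above that baseline. Tobacco BY-2 lysate can make reporter from 4-azido-phenylalanine and E. coli tyrosine suppressor tRNA without help, apparently through host synthetases, and that signal also needs the amino acid. Evidence is limited to that system, so check yours. If zero is just as bright, your preparation could be inactive or masked. Reduce the amino acid or tRNA and repeat the series, including zero, before choosing a dose.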